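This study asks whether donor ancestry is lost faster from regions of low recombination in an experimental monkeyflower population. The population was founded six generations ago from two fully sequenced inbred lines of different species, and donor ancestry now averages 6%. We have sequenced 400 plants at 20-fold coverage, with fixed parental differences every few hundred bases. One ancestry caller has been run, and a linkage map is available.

Caller choice becomes a serious concern when introgression is old and rare, because short tracts escape detection, especially where recombination is high, and can create a false negative correlation. After six generations, however, tracts are on the order of 1/6 Morgan and span thousands of diagnostic sites. They will be readily detected at any local recombination rate.

We will therefore use the existing calls, average donor ancestry in 1 Mb windows, and correlate it with recombination, jackknifing over chromosomes for uncertainty. A positive correlation that persists after accounting for gene density will support selection against donor ancestry.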